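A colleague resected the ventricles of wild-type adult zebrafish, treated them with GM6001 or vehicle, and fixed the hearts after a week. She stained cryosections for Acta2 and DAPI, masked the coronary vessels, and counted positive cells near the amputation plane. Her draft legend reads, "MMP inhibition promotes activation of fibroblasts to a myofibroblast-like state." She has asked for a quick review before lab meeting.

Most people would start with that Acta2 count, but it cannot support this legend. Resection induces postnb and fn1a/b in zebrafish fibroblasts without detectable acta2 induction, and the Acta2+ cells that accumulate under GM6001 lack a col1a2 fibroblast reporter.

She should write "more interstitial Acta2+ cells of undetermined identity" and explain that mismatch. Even "myofibroblast-like" overclaims.

Since the evidence involves only one reporter, she should check overlap in reporter fish herself, dividing double-positive cells by all nonvascular Acta2+ cells. Any activation claim needs fibroblast counts and postnb and fn1a/b measured within fibroblasts.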